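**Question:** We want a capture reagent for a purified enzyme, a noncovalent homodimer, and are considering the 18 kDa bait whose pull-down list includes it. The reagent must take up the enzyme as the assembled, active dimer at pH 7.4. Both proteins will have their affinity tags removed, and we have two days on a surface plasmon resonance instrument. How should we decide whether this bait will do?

**Best answer:** Binding through the tags is the usual fear, but yours will be gone. More interesting is that you're testing one binder against a protein with part of its surface tucked away. A covered site gives no signal, however much protein is present. That's probably why one antibody stains only the rims of huntingtin clumps that another fills.

Your bait might likewise catch free subunits in lysate, by the face that pairing buries. If you were validating the hit, you'd split the immobilized dimer with an acid pulse and retest before believing a negative. But a bait that binds only monomers fails your requirement anyway, so that result couldn't change your decision.

Just test the intact proteins. Amine-couple the enzyme, inject bait from about 0.05 to 25 µM at pH 7.4, and then reverse the orientation. Pursue the bait if binding is specific and rises with concentration. If both orientations are blank, choose another reagent.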